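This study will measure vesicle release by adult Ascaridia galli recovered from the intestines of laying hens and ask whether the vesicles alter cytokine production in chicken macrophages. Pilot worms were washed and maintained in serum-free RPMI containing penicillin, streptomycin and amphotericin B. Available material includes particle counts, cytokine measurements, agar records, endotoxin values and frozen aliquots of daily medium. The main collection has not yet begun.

Particle counts and cytokine responses from gut worm cultures can include a contribution from mycoplasma, which co-purifies with vesicles and activates TLR2. The pilot drugs do not reliably control it, and neither routine agar nor endotoxin testing excludes it. Pilot data will therefore be classed as having unknown status pending PCR of the aliquots.

New worms will receive ciprofloxacin alongside the existing drugs, at 10 µg/mL during four 15-minute and three one-hour washes, then at 5 µg/mL throughout culture with daily renewal. These doses rest on limited experience with Ascaris suum. Before adopting them, we will split a batch and assess mycoplasma, motility and vesicle activity in the presence and absence of ciprofloxacin.

Each daily harvest will undergo mycoplasma PCR and plating. Only harvests negative on both, from worms still moving normally, will be pooled and analysed. Positive harvests will be excluded and reported, because the size of the bias is unknown and cannot be subtracted. Outcomes will be particles per worm per day and cytokine release relative to processed worm-free medium.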